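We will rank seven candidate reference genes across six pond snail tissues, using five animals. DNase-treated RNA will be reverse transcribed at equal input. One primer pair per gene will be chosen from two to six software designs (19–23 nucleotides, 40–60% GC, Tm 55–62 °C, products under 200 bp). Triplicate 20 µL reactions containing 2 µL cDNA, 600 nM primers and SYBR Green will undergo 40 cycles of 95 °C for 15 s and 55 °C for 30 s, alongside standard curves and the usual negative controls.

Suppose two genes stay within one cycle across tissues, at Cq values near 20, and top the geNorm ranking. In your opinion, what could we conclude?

SYBR Green reports any double-stranded DNA, so a Cq reflects the intended transcript only when its amplicon dominates the signal. Primer dimers could mimic stability by giving similar values in every well, but they usually emerge beyond roughly cycle 30. A Cq near 20 is ten cycles earlier, corresponding to roughly a thousandfold more starting template. Dimers strong enough to compete would be obvious in the no-template controls and would flatten the standard curves. An off-target transcript would need to be both abundant and efficiently primed, which is unlikely with these designs, and the routine melt curve offers a check.

With clean controls and good standard curves, you could conclude that these two genes are well expressed, vary by no more than about twofold per unit of input RNA, and are the most stable of your seven candidates. Their steady raw Cq values support the geNorm ranking independently of its pairwise ratios. Use the geometric mean of their efficiency-corrected quantities to normalize expression across these six tissues under the conditions sampled.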